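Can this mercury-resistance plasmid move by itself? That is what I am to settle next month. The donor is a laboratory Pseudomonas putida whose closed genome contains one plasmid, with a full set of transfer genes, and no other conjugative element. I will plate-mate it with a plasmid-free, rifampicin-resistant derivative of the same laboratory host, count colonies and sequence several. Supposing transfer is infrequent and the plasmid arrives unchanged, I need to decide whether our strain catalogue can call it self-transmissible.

Infrequent transfer makes me pause, because a plasmid arriving alone doesn't always mean it moved alone. In a donor with several plasmids, a helper can supply the machinery without showing up in the transconjugant. Different recipients can also yield different main products, as with one Salmonella IncA/C–IncX1 donor. Laboratories don't all find the same thing, so with such a donor I would check by dividing independent cultures among several recipients.

But this genome is closed, and it holds no other conjugative element. There is no helper to fuse with or depend on, and the recipient brings none. Another recipient might change the frequency, but it couldn't undo a demonstration that the plasmid moves itself into this one. The ordinary procedure will do.

1. I'll grow independent donor cultures and mate each with the planned recipient on agar.

2. I'll select on mercury plus rifampicin, and plate each parent alone on the same medium. With so few transconjugants expected, spontaneous resistant donors could matter.

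3. I'll count donors as well, and divide transconjugants by donors to get a frequency for each mating.

4. I'll purify colonies from across the matings and confirm that they have the recipient's chromosome, so that I don't score a donor mutant as a transfer.

5. I'll include a mating with DNase present, the usual control against uptake of free DNA.

6. I'll sequence the chosen clones and compare their plasmid with the donor's, looking for any gain, loss or rearrangement.

7. I'll record the recipient and mating conditions alongside the frequency, since that number belongs to this particular cross.

If the controls are clean and the plasmid is unchanged, I will enter it in the catalogue as self-transmissible, with no additional recipients or helper tests.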